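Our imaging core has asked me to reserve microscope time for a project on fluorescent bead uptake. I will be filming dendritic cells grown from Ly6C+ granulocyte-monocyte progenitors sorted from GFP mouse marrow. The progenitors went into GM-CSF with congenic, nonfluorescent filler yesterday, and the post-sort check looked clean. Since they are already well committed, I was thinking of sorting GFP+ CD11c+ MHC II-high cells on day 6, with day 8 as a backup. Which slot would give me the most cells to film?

Neither slot will, so reserve one around days 16–21. Commitment does not make these progenitors quick. Like other granulocyte-monocyte progenitors, Ly6C+ cells reach peak dendritic cell output after the second week, and the product is mostly CD32b-positive. Your dates fit monocyte-dendritic cell progenitors, whose output peaks by about day 7.

Maintain the plates for three weeks, changing half the GM-CSF medium every three to four days, even if dendritic cells look scarce early on. The window is a single laboratory's guide, so confirm it by counting live GFP+ CD11c+ MHC II-high cells per well on days 7, 14, 17 and 21.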